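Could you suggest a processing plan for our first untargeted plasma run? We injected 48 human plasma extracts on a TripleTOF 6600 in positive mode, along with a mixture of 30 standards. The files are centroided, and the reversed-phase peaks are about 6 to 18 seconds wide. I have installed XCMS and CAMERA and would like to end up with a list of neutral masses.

Pick peaks with the centWave prefilter disabled, and judge the result by whether your standards keep their adducts and fragments. Start here:

`CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`

The default, `c(3, 100)`, demands three scans with intensity of at least 100. In centroided TripleTOF files, most protonated ions can pass while most of their weaker companions fail. The feature table then looks healthy, but CAMERA needs two related ions in one group to infer a mass.

List each standard's co-eluting ions from the raw spectra, including early eluters. Run `groupFWHM`, annotate with and without `groupCorr`, and lower the correlation cutoff if true pairs separate. Count the correct neutral masses, and tighten the prefilter or `snthresh` only as far as your listed ions survive. Retain unannotated features as tentative [M+H]+ candidates.

Allow for slower processing and perhaps two to three times as many features. The evidence for these settings is narrow, so process your mixture with the prefilter on as well and compare.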